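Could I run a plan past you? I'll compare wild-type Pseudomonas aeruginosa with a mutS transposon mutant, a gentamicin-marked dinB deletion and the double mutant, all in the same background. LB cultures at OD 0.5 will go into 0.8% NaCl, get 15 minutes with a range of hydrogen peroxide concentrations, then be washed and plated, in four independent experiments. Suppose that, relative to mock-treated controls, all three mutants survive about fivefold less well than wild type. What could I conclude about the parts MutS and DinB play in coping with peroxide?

I'll start with what independent contributions would predict. If losing each protein separately cuts survival fivefold, losing both should cut it about 25-fold. Your double mutant survives five times better than that, a gap that four experiments should ordinarily resolve.

What else differs between these strains? The mutS transposon could affect neighbouring genes, and a mutator accumulates secondary mutations. Mock treatment cancels differences in plating efficiency and saline tolerance, but it wouldn't cancel an unrelated defect in peroxide defence. However, such a defect should generally add to the effect of deleting dinB. To produce your pattern, it would have to both match that effect and overlap with it, or be offset by another change in the double mutant. That is much less likely than a shared function, although complementation would confirm the assignment.

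I also wonder whether equal peroxide concentrations mean equal doses, since cellular catalase consumes peroxide and the mock control can't correct for that. But the strains share a background and are harvested at the same OD, and saline removes scavenging by the medium. I see no reason for all three mutants to receive the same excess dose.

Finally, could a survival floor hide extra sensitivity in the double mutant? That would matter where counts approach the detection limit or only a tolerant subpopulation remains. Your concentration range should reveal this, and matching survival where the curves are still falling would dismiss it.

I would conclude that MutS and DinB both help cells survive peroxide and that they are epistatic: losing one costs nothing further once the other is gone. The likeliest reading is that they act in a common pathway, or depend on each other, in repairing or tolerating oxidative DNA damage. Survival alone doesn't establish their order, a physical interaction or the lesions involved.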